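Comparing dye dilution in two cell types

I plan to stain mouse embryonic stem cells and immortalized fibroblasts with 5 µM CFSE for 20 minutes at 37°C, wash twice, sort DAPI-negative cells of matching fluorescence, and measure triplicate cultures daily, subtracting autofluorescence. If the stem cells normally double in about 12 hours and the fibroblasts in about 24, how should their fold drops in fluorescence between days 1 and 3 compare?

Each division roughly halves the CFSE per cell. The 48 hours between days 1 and 3 allow four stem cell doublings and two fibroblast doublings, predicting drops of 16-fold and 4-fold.

If those numbers proved misleading despite matched starting fluorescence and good viability, one hidden cause could be slowed division, since DAPI exclusion shows only that membranes are intact. Erasing the difference would require the stem cell cycle to lengthen to about 24 hours while fibroblasts were unaffected. Labelling at 5 µM for 20 minutes is an ordinary, generally tolerated treatment, and the first day allows recovery from staining and sorting. An effect that large is unlikely, and cell counts against unstained cultures would reveal it.

Another unseen cause could be dye loss without division. Most of this occurs in the first day, as unbound dye and short-lived labelled proteins disappear, so the day 1 baseline largely excludes it. Later turnover may enlarge both drops somewhat, but fibroblasts would need an extra fourfold loss relative to stem cells to close the gap. Finally, the stem cells could approach autofluorescence, but about six divisions by day 3 is normally within CFSE's usable range, and background is being subtracted.

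Provided the cultures remain subconfluent, the stem cells should therefore drop about 16-fold and the fibroblasts about 4-fold. The stem cell fold drop should be roughly four times larger, leaving about 6% of day 1 fluorescence compared with 25% in fibroblasts.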